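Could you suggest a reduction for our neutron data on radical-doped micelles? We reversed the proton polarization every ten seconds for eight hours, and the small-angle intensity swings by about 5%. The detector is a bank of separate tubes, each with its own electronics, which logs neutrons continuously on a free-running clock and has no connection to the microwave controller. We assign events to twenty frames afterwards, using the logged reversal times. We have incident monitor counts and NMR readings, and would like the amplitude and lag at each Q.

Your curves arise by folding a continuous stream of events onto the polarization cycle, so only what keeps time with that cycle builds up.

When a crossed-wire detector is framed by the cycle trigger, its own response can keep time too. A ripple below 0.1% then spreads from leaked beam along shared wires, and very weak signals need an identically cycled blank subtracted. Your tubes share no wires, and their readout knows nothing of the frames. That mechanism is absent, so use the standard reduction.

1. Mask the beamstop and bad tubes, and normalize each frame by its incident monitor count.

2. Apply the usual efficiency and transmission corrections, and average radially.

3. Subtract the cycle mean at each Q to obtain Z(Q,k), which removes the static background.

4. Calculate C = (2/20)ΣZ cos(2πk/20) and S = (2/20)ΣZ sin(2πk/20), summing over frames k.

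5. Report √(C² + S²) as the amplitude and atan2(S,C) as the phase relative to the reversal, adding harmonics if the residuals require them.

When you model the result, include polarization-dependent incoherent scattering, constrained by your NMR readings.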